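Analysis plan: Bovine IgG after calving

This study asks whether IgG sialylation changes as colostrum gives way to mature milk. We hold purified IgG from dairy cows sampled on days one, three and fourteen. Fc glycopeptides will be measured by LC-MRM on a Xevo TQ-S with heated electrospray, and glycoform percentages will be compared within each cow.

We will first run pooled digest through a factorial design of desolvation temperature, desolvation gas flow and capillary voltage. These can drive sialic acid loss even when changing cone voltage does nothing. Each run will yield F = D/(D + P), where P is a sialylated parent's area and D is the coeluting area of the form lacking one sialic acid, resolved from its native counterpart. We will adopt settings that minimize F with sufficient signal. Because the supporting evidence covers only one backbone, we will also test cone voltage and offset on the bovine peptide.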